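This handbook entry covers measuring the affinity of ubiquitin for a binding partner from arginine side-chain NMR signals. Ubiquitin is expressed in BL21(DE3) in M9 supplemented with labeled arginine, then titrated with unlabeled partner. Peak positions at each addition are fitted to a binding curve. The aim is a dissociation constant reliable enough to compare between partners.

1. Budget 80–120 mg/L of free labeled arginine, or 1.2 times that as hydrochloride. The fit needs peaks you can follow throughout the titration. Incorporation stays low up to about 40 mg/L before climbing steeply, so a thrifty dose buys faint signals.

2. If stock is short, try reducing the volume first. This sacrifices protein yield but preserves the concentration.

3. Run small cultures at 0, 40, 80 and 120 mg/L, because laboratories differ in the incorporation they obtain. Add label at an OD600 near 0.6, induce with 1 mM IPTG 30 minutes later, and harvest after three hours. This timing is serviceable, with no proven advantage over others.

4. Determine the labeled fraction of arginine-containing peptides by mass spectrometry against the undosed culture. Allow for any 15N in the medium, which narrows the mass difference.

5. Use total ubiquitin concentration in the binding fit, since unlabeled molecules bind too.

6. Prepare the titration sample at the lowest dose that labeled adequately, going below 80 mg/L only if your own curve supports it.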